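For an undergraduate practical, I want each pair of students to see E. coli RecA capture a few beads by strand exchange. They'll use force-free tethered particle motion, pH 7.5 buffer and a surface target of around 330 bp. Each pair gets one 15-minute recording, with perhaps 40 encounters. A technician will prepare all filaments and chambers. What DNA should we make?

Novice pipetting would ordinarily top the list of risks, but your technician removes it. More important is that a brief observation relies on one molecule getting inside another. When the recipient has no unpaired part, that can be a rare event, probably because nothing helps the newcomer get established.

A standard blunt PCR product would leave most pairs with nothing to see, as short full duplexes scarcely react in this assay at pH 7.5. Students would conclude that their experiment had failed.

Make a 330-nucleotide anchored strand complementary to the entire invading strand, and cover just its middle with a 256-nucleotide outgoing strand. This exposes 37 nucleotides at either end, and you want 35–40. Gel-purify the annealed hybrid so that bare strands can't catch beads. About 10–20% of encounters should then become stable, giving each pair roughly four to eight tethers. Include a chamber without RecA, which should show none or perhaps one.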